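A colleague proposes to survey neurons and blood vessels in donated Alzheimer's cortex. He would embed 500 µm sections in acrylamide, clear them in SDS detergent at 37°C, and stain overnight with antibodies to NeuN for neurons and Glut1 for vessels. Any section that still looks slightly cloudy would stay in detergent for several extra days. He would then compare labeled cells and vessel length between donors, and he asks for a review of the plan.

Longer SDS clearing worsens both NeuN and Glut1 labeling in acrylamide-embedded human Alzheimer's brain. Giving cloudy sections extra days could therefore make some donors appear to have fewer neurons and vessels merely because of their processing.

He should take two days as a starting point and, since laboratories report conflicting results, test it on spare tissue. Matched sections should get one, two and three days, plus his longest intended time. Long-fixed tissue may need much more clearing and deserves its own extended series. After equal washes and an 18–24 hour stain, he should image the full thickness at identical settings. He should compare both background-subtracted brightness and the depth where it falls by half, because poor binding can imitate good penetration. He should also confirm that the NeuN signal is in neurons, as one NeuN antibody appears to collect off-target in human tissue.

He can keep the long time if it performs as well. Otherwise, he should use the best shorter time that permits imaging of the center, and apply it consistently across donors.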